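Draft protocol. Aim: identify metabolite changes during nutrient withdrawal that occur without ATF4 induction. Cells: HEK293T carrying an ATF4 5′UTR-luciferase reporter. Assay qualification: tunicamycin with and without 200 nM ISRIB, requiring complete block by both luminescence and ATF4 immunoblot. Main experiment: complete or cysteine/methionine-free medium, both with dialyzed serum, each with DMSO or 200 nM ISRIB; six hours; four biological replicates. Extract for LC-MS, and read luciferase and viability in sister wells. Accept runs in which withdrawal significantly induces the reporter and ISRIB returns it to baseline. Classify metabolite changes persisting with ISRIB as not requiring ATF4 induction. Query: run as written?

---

The classification depends on ISRIB preventing ATF4 induction during withdrawal, so I need to know whether tunicamycin tests the same thing. ATF4 translation rises when the complex of eIF2, GTP and methionyl initiator tRNA becomes scarce. Tunicamycin causes that scarcity through eIF2α phosphorylation, which inhibits eIF2B, and ISRIB counters it by boosting eIF2B. At 200 nM the drug is near saturation, so the dose seems adequate.

Removing methionine, however, can also deprive the complex of its charged tRNA. How quickly? Free intracellular methionine is on the order of 0.1 mM, while protein holds the equivalent of roughly 20 to 30 mM. Cells doubling daily therefore incorporate about 1 mM per hour, enough to drain the free pool in minutes. Dialyzed serum supplies almost none, so for most of the six hours the cells depend largely on recycling. Initiator charging could well become limiting, and faster nucleotide exchange cannot repair that. Strong GCN2 activation could additionally push phosphorylation beyond the range ISRIB overcomes.

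I therefore expect substantial ATF4 induction to survive ISRIB despite a perfect qualification. Would the acceptance rule protect me? It should catch the failure, but by rejecting run after run. An occasional pass might also mislead, since making luciferase requires methionine and weak luminescence need not mean absent ATF4. Death from cysteine loss concerns me less, given the short exposure and the viability wells.

Withdrawing only cystine might restore ISRIB sensitivity, but it changes the biological question. Removing ATF4 itself works whichever upstream route dominates.

I think incomplete blockade is more likely than not, so I would not run this as written. I would compare ATF4 knockout and matched control cells in the two media, confirming by immunoblot that ATF4 is absent after six hours of withdrawal before paying for LC-MS. I would also maintain both lines with nonessential amino acids and a reducing supplement until the experiment, since ATF4 loss can impair baseline growth.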